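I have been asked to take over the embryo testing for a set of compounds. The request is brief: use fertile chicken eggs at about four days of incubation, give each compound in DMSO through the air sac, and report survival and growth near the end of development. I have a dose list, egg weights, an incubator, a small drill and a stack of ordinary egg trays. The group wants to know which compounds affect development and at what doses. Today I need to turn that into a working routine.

My instinct is to inject everything and then seal everything, but I have to consider what the first egg is doing while I finish the rest. It is standing blunt end up, with its embryo floating uppermost, probably right under concentrated solvent. Just a few minutes of that is said to raise mortality. I could lose controls and create differences between groups purely through waiting.

So the interval I must keep to seconds is the one from dosing to lying flat. I will never have more than one dosed egg upright.

First, I will incubate the eggs on their sides at 37.5°C and 60% humidity, and replace those trays with a rack that cradles them sideways. On dosing day I will candle, outline the air sacs, randomise the living embryos and write a running order that alternates treatments.

Anything that could interrupt me has to be done in advance, including labelling, melting paraffin and making solutions. The concentration I need in µg/µl is the dose in µg/g times egg mass in grams, divided by 20 µl.

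Then I will take one egg, disinfect its broad end, drill over the air sac and place 20 µl on the inner membrane, leaving it unbroken. I will seal it and lay it down immediately. Only then may I reach for my pen or another egg. The eggs will go back horizontally to randomly chosen places, with no standing rest, and be turned every six hours.

I know of no controlled test of the upright effect, and I should not assume it extends to older embryos, other solvents or yolk injections. I will check my own technique by candling pilot vehicle eggs alongside untouched ones. If vehicle deaths by day 18 greatly exceed one in ten, I will examine delays and membrane injury first, then try less liquid.

Finally, a healthy embryo may simply have absorbed very little. Before calling any compound inactive, I want plasma or tissue measurements from a few embryos at every dose.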